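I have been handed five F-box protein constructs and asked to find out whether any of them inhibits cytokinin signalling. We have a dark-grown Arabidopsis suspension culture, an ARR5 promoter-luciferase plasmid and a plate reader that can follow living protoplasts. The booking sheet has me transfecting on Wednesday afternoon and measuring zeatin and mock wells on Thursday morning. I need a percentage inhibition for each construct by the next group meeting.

I need a decent response before I can measure its loss, and that booking works against me. By Thursday, basal luciferase would hide most of the induction. I will transfect at eight on Wednesday, split the samples and start reading in 200 µM D-luciferin at two, add 1 µM trans-zeatin or mock at three, and let the reader run until one in the morning.

Timing alone will still leave a feeble rise, since the native B-type regulators seem limiting. I must get an ARR2 plasmid. Each 200,000 cells will receive 1 µg of it, 3 µg reporter and 1–2 µg candidate, with total DNA matched across five replicates. I will include controls lacking ARR2, candidate or both, plus ARR2 with wild-type or non-phosphorylatable ARR22.

My response, S, is the post-treatment zeatin area minus the mock area. I will report 100 × [1 − S(ARR2 plus candidate)/S(ARR2)].

Our culture may differ, so I will first try six- to eight-hour starts and 0.5–2 µg ARR2. Before trusting negatives, I will confirm expression and check that low ARR22 doses give detectable partial inhibition.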